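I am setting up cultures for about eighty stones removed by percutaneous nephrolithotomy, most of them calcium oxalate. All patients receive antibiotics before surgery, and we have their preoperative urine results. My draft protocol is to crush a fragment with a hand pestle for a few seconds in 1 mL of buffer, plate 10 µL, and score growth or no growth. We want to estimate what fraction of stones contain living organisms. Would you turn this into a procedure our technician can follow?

The most important change is to replace the pestle with one short cycle of bead beating. After antibiotics, a colonized stone may yield very few living cells, and you plate only 1% of the suspension. A stone that would give two colonies when pulverized can give none if its organisms stay inside coarse pieces. Brief grinding may miss roughly a quarter of positive stones, while brief beating appears to release more cells than it kills.

1. Weigh each fragment and put it in a reinforced tube with metal beads and 1 mL of sterile 30% glycerol in phosphate-buffered saline. Prepare a stone-free blank for every batch.
2. Beat once for 15 seconds at about 8,000 rpm. Instruments differ, so first use spare fragments to find the shortest run that makes a slurry.
3. Plate 10 µL on blood agar and 10 µL on MacConkey agar.
4. Incubate at 37°C in 5% carbon dioxide for 48–72 hours.
5. Identify all growth, however sparse, and multiply colonies by 100 to obtain CFU/mL.
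6. Compare isolates with the blanks and the urine results. A species shared with the patient's urine supports true recovery, whereas an unmatched environmental organism suggests contamination.

The size of the benefit rests on thin evidence, and thorough grinding might narrow it. To check it locally, split stones into portions of matched mass, randomize them to beating or grinding, and use equal buffer volumes. With b stones positive only by beating and c only by grinding, the gain among n stones is (b − c)/n. Apply the exact McNemar test, and check whether the heavier portion explains the disagreements.

Report your positive fraction together with the processing method and the 100 CFU/mL detection limit. These conditions will miss anaerobes and some fastidious organisms.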